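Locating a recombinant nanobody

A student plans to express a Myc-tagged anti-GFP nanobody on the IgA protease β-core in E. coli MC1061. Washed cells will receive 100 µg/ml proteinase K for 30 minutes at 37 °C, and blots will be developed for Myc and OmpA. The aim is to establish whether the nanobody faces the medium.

Measure the soluble periplasmic protein SurA in the very samples used to measure the fusion. In this system the treatment eliminates close to half of SurA with little effect on OmpA, and a fusion can decline just as much without staining at the surface. OmpA alone thus gives false reassurance. Prepare mock and digested halves of one culture, quench with PMSF, and compare the percentage of each protein lost. Conclude that the nanobody is displayed only when its loss is clearly greater than SurA's and anti-Myc labels unpermeabilized cells.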